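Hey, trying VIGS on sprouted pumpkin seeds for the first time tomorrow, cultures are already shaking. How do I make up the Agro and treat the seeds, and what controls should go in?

I'd use a brief vacuum followed by overnight co-cultivation, or a day's shallow soak if you have no pump, treating these settings as a starting point because pumpkin varieties differ. Check your seeds tonight: you want radicles around 0.5–1 cm for vacuum or 1–4 cm for soaking, so move them somewhere cooler if they're racing ahead.

Harvest the cultures at OD600 about 0.8–1.5, spin at 3,000–4,000 g for 10 minutes, and resuspend in 10 mM MES at pH 5.6, 10 mM MgCl2 and 200 µM freshly added acetosyringone. Adjust to OD600 0.5 for vacuum or 0.4 for soaking, and leave for three hours in the dark at room temperature. Don't borrow the 0.8–1.0 used for leaves, since a long, dense soak can sharply reduce silencing, possibly by stressing the roots. If your vector has two components, such as TRV or TRSV, mix the strains 1:1 just before use. About 30–40 mL should cover 20 seeds.

Gently remove or crack the seed coats, submerge the sprouts, and pull about 70 kPa below atmospheric for five minutes, releasing slowly. Transfer them to paper moistened with the suspension and keep them dark at 22 °C overnight, then rinse and sow. Without a pump, pull a vacuum on a few at a time in a capped 60 mL syringe, or soak in a 9 cm dish for 24 hours in the dark at 20–23 °C, then blot and sow. Leave the radicles partly exposed, as they need air. Soaking can be weak in pumpkin, so try 0.2 and 0.6 too if you have spare seed. Grow at 22–24 °C, since heat reduces infection.

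Aim for 20 seeds per construct. Include PDS to show that silencing works, empty vector or a GFP fragment as your main comparison, and about ten buffer-only seeds to reveal handling damage. Keep tools and trays separate, because some vectors spread by contact. Also save ten sprouts for syringe infiltration of the cotyledons with fresh PDS suspension once they open.

Expect bleaching in true leaves at roughly two to four weeks, then check knockdown with qPCR primers outside the insert. If only the injected plants bleach, seed delivery needs work and injection is your fallback. If roots brown or emergence suffers, halve the OD next time.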